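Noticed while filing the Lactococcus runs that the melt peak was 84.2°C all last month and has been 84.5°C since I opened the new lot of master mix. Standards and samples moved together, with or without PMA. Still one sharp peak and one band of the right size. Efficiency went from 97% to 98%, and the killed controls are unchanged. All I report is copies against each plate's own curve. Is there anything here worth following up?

No, there is nothing to chase. A 0.3°C shift in standards and samples together is typical of small differences in salt or dye between master mix lots. Your product, efficiency and killed controls are effectively unchanged, and each plate's own curve takes care of quantification.

Note the lot number, date and new expected peak of 84.5°C, and carry on.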